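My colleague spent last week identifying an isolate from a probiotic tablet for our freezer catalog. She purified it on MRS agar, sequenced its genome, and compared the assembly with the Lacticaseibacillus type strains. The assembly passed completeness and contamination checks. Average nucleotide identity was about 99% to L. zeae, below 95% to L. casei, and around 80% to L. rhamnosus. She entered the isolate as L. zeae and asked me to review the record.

The entry is sound. An L. zeae identification from a supplement deserves suspicion when it comes from a direct MALDI-TOF spot scoring 1.7–2.0 against the stock Biotyper 3.1.66 library. Such an isolate is most likely L. rhamnosus, which sometimes fails to match its own numerous reference spectra. In that situation I would request an L. rhamnosus-specific PCR before accepting a name.

Her identification came from a genome sequence. No protein spectrum or spectral library was involved, so that source of error is absent. Genome comparison is in fact how a stubborn identification in this group gets resolved, and it offers the separation between L. casei and L. zeae that 16S alone lacks.

The ordinary criterion therefore applies. Species boundaries lie at roughly 95–96% average nucleotide identity. Her assembly is of good quality, clears that boundary comfortably for L. zeae, and is far from L. rhamnosus. An additional species PCR is unnecessary. I would approve the record as L. zeae and file the assembly and comparison with it.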